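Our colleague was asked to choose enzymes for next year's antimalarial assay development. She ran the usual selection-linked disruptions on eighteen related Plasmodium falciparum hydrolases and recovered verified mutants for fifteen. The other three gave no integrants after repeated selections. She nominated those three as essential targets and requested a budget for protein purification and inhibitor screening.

The nominations are premature. Roughly one dispensable gene in six may resist this technique, which could explain all three. That rate is poorly established, so she should check it on known dispensable targets. Repeated selections carry the same construct and locus problems, and in a redundant family most failures can involve enzymes the parasite can spare. She should mark the three undetermined, look for verified knockouts, and test the rest by conditional excision against mock-treated controls. Fund screening on grounds of essentiality only where confirmed gene loss stops proliferation.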